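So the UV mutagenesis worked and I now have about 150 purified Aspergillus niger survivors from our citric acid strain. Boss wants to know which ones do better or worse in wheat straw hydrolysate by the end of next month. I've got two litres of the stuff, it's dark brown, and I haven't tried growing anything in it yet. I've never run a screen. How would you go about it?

I'd find a dilution that roughly halves the parent's growth, screen everything there in 96-well plates and on agar, then confirm the extremes in flasks.

- In week one, mix all the hydrolysate, adjust to about pH 5, centrifuge, filter sterilise and freeze in aliquots. Test the parent at 0, 10, 25, 50, 75 and 90% in liquid, and a similar range in agar, with equal nitrogen and salts throughout. Meanwhile, grow fresh spores and make glycerol stocks.
- In weeks two and three, test every strain in hydrolysate and in sugar-matched minimal medium, which exposes generally poor growers. Use 200 µl at 10,000 spores/ml, unshaken at 30 °C, with three separate runs. This takes under 100 ml of hydrolysate. Put six parent wells on every plate and water around the edge.
- Read at 600 nm two or three times daily for three days, subtracting each well's starting value to remove the colour. Rank by time to a fixed absorbance rise relative to the parent, before surface mats form.
- Also spot every strain on agar with and without hydrolysate in 12-well plates, and compare early colony expansion with the parent's. Sensitive mutants can look normal by absorbance. That may not happen with yours, but repeat any that stand out and keep reproducible hits from either format.
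- In weeks four and five, retest the best ten and worst five, plus any agar-only hits, in triplicate 25 ml cultures, measuring dry weight and citric acid, since better growers may produce less.

If colour or clumping defeats the reader, rely on the agar. Harvest spores in 0.05% Tween 80 in a safety cabinet, because dry ones cross-contaminate very easily.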